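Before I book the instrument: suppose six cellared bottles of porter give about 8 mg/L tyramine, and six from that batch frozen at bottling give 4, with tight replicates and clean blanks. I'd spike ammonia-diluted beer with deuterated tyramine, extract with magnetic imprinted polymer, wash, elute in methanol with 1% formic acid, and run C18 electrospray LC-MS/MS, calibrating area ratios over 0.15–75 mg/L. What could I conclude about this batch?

Both values sit well inside your calibration range, so the question is whether anything other than tyramine could create a twofold difference. Ageing changes a porter's matrix, which could alter recovery from the polymer or suppression in the electrospray. But your deuterated standard goes in before extraction and elutes essentially with the analyte, so both effects largely cancel in the ratio. An imprinted polymer can also bleed leftover template, but that would appear in your extraction blanks and add to both groups alike.

Are the frozen bottles a fair baseline? Freezing stops microbial activity, and tyramine is a stable, soluble molecule at these levels, so a fully thawed and mixed bottle should represent the beer at bottling. With six separate bottles per group from one batch, and tight agreement among them, bottle-to-bottle variation won't explain a 4 mg/L gap.

The likeliest cause is decarboxylation of tyrosine by microbes in the bottle, typically lactic acid bacteria. The rise would need only about 5 mg/L of tyrosine, which beer can readily supply, although concentrations alone won't identify what did it.

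So go ahead and book. With those results, you could conclude that this batch contained about 4 mg/L tyramine at bottling and formed roughly another 4 mg/L during cellaring, doubling its concentration under those storage conditions.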